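Seeing mouse melanoma cells grow more slowly, I could easily assume that a respiratory inhibitor had worked fully. Yet a dose taken from human cells can leave them respiring, possibly because the binding site differs between species.

I'd also have trusted test-tube tables saying that TEV protease accepts methionine just after its cut. In cells, beside a folded domain that probably hinders access, that change nearly abolishes cutting. Both expectations describe their source better than their destination.

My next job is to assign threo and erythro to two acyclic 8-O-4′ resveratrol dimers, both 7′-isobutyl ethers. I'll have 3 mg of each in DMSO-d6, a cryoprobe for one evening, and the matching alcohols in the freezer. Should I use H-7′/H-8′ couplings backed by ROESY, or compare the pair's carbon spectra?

The coupling ranges are my human dose and my test-tube table, since they come from neolignans, mostly in chloroform. They put erythro at 3–4 Hz, but these dimers' alcohols give 6.3 Hz in DMSO, against 6.4 for threo, probably through rotational averaging. Lacking the hydroxyl won't save my ethers, for which coupling and ROE also fail. I could end up calling both threo.

I'll use carbon. HSQC and HMBC must identify C-7′ and C-8′, whose order is reversed relative to the alcohols. The ether with both 0.5–1 ppm higher is provisionally threo. Acetone-d6 is untested for ethers, so I'll check the criterion on my alcohols: the one with downfield carbons should give about 7.0 Hz there, and its partner 5.8.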